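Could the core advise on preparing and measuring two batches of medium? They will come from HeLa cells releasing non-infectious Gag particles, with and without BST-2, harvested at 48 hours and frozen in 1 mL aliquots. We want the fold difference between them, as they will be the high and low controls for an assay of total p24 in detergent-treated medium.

This resembles cases where one signal has two sources and is credited to just one. Yeast complex I, for example, looks too active when a contaminating enzyme uses the same substrate. Likewise, most p24 from restricted cells may lie outside particles, probably having escaped tethering, so fivefold in medium can conceal twentyfold in pellets. Labs differ on this, and a claim about particles would need checking, with the medium ratio taken as a likely minimum.

Your controls, however, are for total p24. Free antigen may well dominate the low one, and it rightly counts. Clear both batches at low speed, then send us an aliquot of each. We'll add detergent, run the standard ELISA, and report both concentrations and their ratio.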